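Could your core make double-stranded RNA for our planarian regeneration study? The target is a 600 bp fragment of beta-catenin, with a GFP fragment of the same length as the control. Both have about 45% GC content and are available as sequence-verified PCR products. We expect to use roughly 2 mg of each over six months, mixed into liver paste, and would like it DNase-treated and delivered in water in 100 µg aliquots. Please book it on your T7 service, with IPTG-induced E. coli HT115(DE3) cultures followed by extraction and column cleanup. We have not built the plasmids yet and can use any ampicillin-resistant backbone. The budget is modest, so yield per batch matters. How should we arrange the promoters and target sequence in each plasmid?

You need about 2 mg of each 600 bp product, made in HT115(DE3). That strain supplies T7 polymerase on induction and lacks RNase III, so double-stranded RNA can accumulate. The design question is how to make both strands efficiently.

One promoter driving an inverted repeat would give a hairpin whose halves pair readily. However, long inverted repeats are awkward to clone and can rearrange, and you would be paying for that trouble twice. Two promoters facing each other across a single insert need only one simple cloning step per target.

Might the opposing polymerases interfere with each other? Some interference is possible, but each cell contains many plasmid copies, and complementary transcripts can pair whichever copy they came from. At 45% GC and this length, neither fragment should be especially hard to transcribe or anneal. Toxicity is also unlikely, since the fragments need no translation signals.

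Read-through matters more. T7 polymerase does not stop at the end of an insert, so without terminators it continues into the backbone. That spends the cell's resources on vector RNA and gives a mixed product, in which less of each weighed microgram is your target. A terminator beyond each end should reduce this waste at almost no cost.

Column cleanup also retains bacterial RNA, which DNase will not remove. That should be tolerable in liver paste with a matched GFP control, but absorbance alone would overstate your dose.

Build each plasmid on a high-copy ampicillin-resistant backbone with one copy of the fragment between two inward-facing T7 promoters. Place a T7 terminator outside each promoter, oriented to stop the transcript arriving across the insert. Sequence the finished cassettes, and quantify the double-stranded band against a gel standard before dispensing the 100 µg aliquots. I am confident this arrangement suits your study, though the culture volume needed for 2 mg will remain an estimate until the first batch.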